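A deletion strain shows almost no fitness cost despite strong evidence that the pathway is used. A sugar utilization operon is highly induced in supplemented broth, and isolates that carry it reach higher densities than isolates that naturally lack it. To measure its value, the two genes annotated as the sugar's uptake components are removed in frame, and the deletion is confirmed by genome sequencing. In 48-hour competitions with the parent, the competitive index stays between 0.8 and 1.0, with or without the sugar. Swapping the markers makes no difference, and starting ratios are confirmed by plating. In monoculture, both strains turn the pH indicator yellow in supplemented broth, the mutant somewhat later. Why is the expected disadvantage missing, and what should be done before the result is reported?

The mutant is most likely still taking up the sugar through another transporter, since phosphotransferase systems in particular overlap in specificity, or the deleted genes were misannotated. Its delayed acidification suggests slower uptake, which may cost little over 48 hours.

Test growth on the sugar as sole carbon source for about 72 hours and measure its disappearance from the broth. Include a naturally negative isolate and unsupplemented broth to check that the yellowing depends on the sugar.

If consumption persists, delete the whole operon or the first pathway-specific enzyme with no likely substitute. An enzyme block could accumulate toxic intermediates and exaggerate the cost, so measure inhibition separately in broth with and without the sugar. Confirm that utilization is lost, then repeat the competitions with earlier samples and a complemented control. If a true non-utilizer still keeps up, test for cross-feeding using the parent's spent medium.

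For now, the result shows only that these two genes are largely dispensable under these conditions.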